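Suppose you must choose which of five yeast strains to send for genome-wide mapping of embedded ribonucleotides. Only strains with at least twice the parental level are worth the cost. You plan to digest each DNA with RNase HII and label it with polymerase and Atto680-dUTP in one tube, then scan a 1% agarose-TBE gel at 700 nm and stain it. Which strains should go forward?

**1. Why might raw band intensities exclude a deserving strain?**

Limited bench experience shows that some Atto680-dUTP batches contain fluorescent impurities running just behind genomic DNA, so a distinct band need not be incorporated label. If the true signals are S and P, a shared background B gives (S + B)/(P + B), which is closer to one than S/P.

**2. How do you decide whether to load directly?**

For each batch, run an unpurified reaction with DNA and the usual dye, but no polymerase, beside the weakest sample. Load directly only if its fluorescence near the DNA is negligible by comparison. Otherwise, put all stopped reactions through P30 spin columns, and confirm the cleanup with a column-treated no-polymerase control.

**3. Which number determines the shortlist?**

Divide each band's fluorescence by its DNA stain, then subtract the corresponding value for a matched reaction without RNase HII. Background cancels when it is equal in both. Check linearity with mixtures of ribonucleotide-rich and control DNA, then send the strains whose corrected signal is at least twice the parent's.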